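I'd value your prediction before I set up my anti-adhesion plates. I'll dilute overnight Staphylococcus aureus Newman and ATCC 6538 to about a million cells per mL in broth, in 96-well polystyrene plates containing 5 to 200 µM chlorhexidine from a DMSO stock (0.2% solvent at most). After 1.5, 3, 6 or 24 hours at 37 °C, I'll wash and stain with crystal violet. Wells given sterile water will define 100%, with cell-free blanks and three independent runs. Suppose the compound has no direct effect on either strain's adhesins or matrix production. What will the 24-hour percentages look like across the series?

Imagine that your blanks are clean, the water wells stain well, and you conclude that chlorhexidine blocks adhesion. What those controls cannot show is whether the treated cells ever grew. Crystal violet reports attached biomass, which disappears just as readily when the inoculum is killed.

That is very likely here. Chlorhexidine typically inhibits S. aureus at roughly 0.5 to 2 µg/mL, or about 1 to 4 µM. Your series spans about 2.5 to 100 µg/mL as free base, so it starts around or above the MIC and extends well into killing concentrations. A million cells per mL leave almost no stainable material unless they multiply, whereas the controls will grow roughly a thousandfold. The unmatched DMSO is minor by comparison, since 0.2% should barely affect growth or attachment.

Expect the 24-hour values to sit near 0% after blank subtraction across essentially the whole series for both strains, with possible breakthrough at 5 µM. That would reflect growth inhibition and killing, despite unaffected adhesins and matrix production. To test adhesion, determine the MIC in this broth, use a lower series of roughly 0.05 to 2 µM, and measure growth before washing. Interpret only concentrations at which growth matches a solvent control.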